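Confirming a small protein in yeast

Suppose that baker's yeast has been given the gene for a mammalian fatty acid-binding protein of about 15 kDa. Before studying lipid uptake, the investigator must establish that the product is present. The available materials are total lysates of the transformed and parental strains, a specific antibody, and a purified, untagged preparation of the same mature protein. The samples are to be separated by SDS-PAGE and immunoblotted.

A quick comparison with the purified protein could label a correct product as modified or oversized. Other material in a lysate can retard a small protein, lifting its band above that of an identical pure sample. Evidence for this is narrow, resting on the bacterial subunit CfaB in one gel system, so the first yeast blot should test for it directly.

Grow both strains alike and load equal cell equivalents. Before adding sample buffer, supplement a portion of parental lysate with enough purified protein to approximate the test signal. Run four adjacent lanes containing pure protein, supplemented parental lysate, test lysate and untreated parental lysate.

The supplemented lane defines the correct position. Accept a test band that matches it and has no counterpart in the untreated parent. Any displacement between the first two lanes is due to the lysate, and replicate gels establish how closely bands can be expected to agree.

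Where doubt remains, add the standard to the test lysate. A single intensified band favours a lysate effect, whereas a lasting doublet points to a difference such as degradation or incomplete processing.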